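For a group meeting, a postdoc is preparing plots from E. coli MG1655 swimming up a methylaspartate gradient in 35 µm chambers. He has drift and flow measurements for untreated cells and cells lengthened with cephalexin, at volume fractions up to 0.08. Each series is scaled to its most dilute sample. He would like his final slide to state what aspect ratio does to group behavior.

**1. What would a quick conclusion get wrong?**

It would assign every difference to geometry. Lengthening cells with cephalexin can also sharply increase their aggregation through Antigen 43, which could alter both flow and drift. His scaling leaves that confound intact, because cells that behave perfectly alone can stick when crowded.

**2. How can he obtain a defensible comparison?**

He should run settling or microscopy checks on both cultures at 0.08, waiting as long as his longest experiment. If they show Antigen 43 clumping, he should repeat both series in a Δflu mutant, which lacks the protein. Two controls make that substitution valid. Without drug, mutant and parent must have similar collective motion and chemotaxis. With drug, the mutant must swim normally without aggregating.

**3. Would weaker swirling in the long mutants mean something had failed?**

No, provided those controls pass. Moderately elongated, dispersed cells can show weaker or equal collective motion at the same volume fraction. Support across strains is thin, so he should check with independent cultures and additional chamber depths.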